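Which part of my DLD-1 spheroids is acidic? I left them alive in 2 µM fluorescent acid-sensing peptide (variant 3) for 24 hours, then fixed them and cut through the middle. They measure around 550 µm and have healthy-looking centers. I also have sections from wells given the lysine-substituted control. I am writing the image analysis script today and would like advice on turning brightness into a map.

Most people would first fit an inward decay to correct for penetration, but that assumes the wrong shape. After 24 hours, your probe, pHLIP, should label the core far more strongly than the edge, probably because acid-inserted molecules remain and accumulate.

Instead, subtract background and average both peptides in 20 µm rings. Look for a moderate rim shared with the control, indicating adsorption, and a minimum about 50-100 µm in. Mark the deeper region where only pHLIP rises as acidic. This shape is established in a single line, so check it against your control.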